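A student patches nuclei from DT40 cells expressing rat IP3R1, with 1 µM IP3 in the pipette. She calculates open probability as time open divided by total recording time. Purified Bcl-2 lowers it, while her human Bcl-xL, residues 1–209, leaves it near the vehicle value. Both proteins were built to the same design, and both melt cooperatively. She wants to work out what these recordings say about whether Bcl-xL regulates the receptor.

In a simple model, P = P₀(1 − fe), where P₀ is baseline opening, f is occupancy and e is fractional inhibition when bound. Deleting the membrane anchor, as she did, could shrink either f or e, leaving P near P₀ for a real inhibitor. Neither term follows from thermal stability or from Bcl-2, which tolerates the deletion.

She should therefore make residues 1–233, exclude tail clipping by intact mass, and verify nanomolar inhibition of Bax-driven liposome leakage. Bcl-xL appears to require its anchor, though evidence is sparse, and patching both forms tests that directly.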